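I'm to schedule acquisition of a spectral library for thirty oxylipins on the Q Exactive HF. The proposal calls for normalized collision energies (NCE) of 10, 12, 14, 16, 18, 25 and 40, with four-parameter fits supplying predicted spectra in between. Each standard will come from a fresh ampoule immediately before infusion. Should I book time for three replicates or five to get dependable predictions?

Oxidation while standards wait would be the obvious worry, but fresh ampoules take care of that.

Before counting replicates, I should count treatments, since most of these lie at the low extreme of one control. If a device stops responding toward its limit, separate labels conceal a single condition, and repetition cannot supply the missing ones.

My five lowest settings could collapse into one, leaving three distinct energies for four parameters. Even five replicates would give precise points joined by an undetermined curve, and the library would carry unsupported spectra.

That is a real prospect, because these compounds often have flat breakdown curves below roughly NCE 18 on the HF, possibly from a floor on applied energy. I'll book a short session first, comparing replicate scans at 10, 18 and 20, and probing lower if the first two differ or higher if all agree. For an edge at 18, I'll substitute 10, 18, 20, 22, 24, 27, 32 and 40. The pilot's scatter can then decide the replicate count, and each library entry will offer predictions only above its own edge.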